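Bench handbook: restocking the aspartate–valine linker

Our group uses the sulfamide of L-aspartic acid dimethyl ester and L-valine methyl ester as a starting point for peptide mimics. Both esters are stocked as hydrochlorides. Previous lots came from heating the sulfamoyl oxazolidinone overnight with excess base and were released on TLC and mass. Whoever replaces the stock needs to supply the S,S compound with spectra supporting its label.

1. Avoid the old route, because hot base is suspected of producing diastereomers that mass cannot distinguish.
2. Heat the aspartate salt in acetonitrile with sulfuryl chloride (3.3 equivalents, 60 °C, 24 hours), trapping fumes. Omit base to protect configuration.
3. Evaporate, stir with ether, filter off salts and concentrate.
4. Add dichloromethane and the valine salt (1.1 equivalents), then triethylamine (about 2.1) on ice. Work up after 30 minutes at room temperature to limit base exposure.
5. Check for doubled NMR signals before and after chromatography, since neither route guarantees one diastereomer.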